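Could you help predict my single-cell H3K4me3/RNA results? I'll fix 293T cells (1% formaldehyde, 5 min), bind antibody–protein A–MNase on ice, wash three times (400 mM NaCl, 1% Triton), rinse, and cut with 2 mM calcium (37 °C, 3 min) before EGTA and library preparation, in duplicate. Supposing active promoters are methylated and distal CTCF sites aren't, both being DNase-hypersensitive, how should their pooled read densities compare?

A read begins wherever MNase is sitting when calcium arrives, so I need to follow the enzyme first. Free MNase favours exposed DNA, and if much of it remained, both promoters and CTCF sites would yield fragments, making the map resemble accessibility. During binding, however, the enzyme is cold and lacks added calcium. Three washes with 400 mM NaCl and Triton should then remove most free and electrostatically bound conjugate, while antibody binding survives and fixation holds the nucleosomes in place. To erase the contrast, the leftover enzyme would have to rival that concentrated on methylated nucleosomes, which is unlikely after those washes.

Next comes cutting. At 37 °C, tethered enzyme can reach nearby DNA, and released complexes could cut elsewhere. Some distal CTCF sites also contact promoters and may be crosslinked beside them. But fixation limits diffusion, EGTA stops the reaction after three minutes, and any given loop exists in only a fraction of cells. I expect these routes to add a small signal at CTCF sites, far below that from an enzyme anchored on the adjacent nucleosome.

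Finally, the fragments must survive into the library. The nucleosome-free centre of a promoter has little histone to bind, and its exposed DNA may be cut too short to recover. The flanking methylated nucleosomes protect recoverable fragments, so this changes the peak shape while preserving enrichment. I would compare equal windows of about 1–2 kb on either side of each site.

I expect pooled read density to be much higher at active promoters, roughly severalfold to tenfold or more, with peaks on the flanking nucleosomes, especially just downstream, and a dip at the start site. Distal CTCF sites should sit near background, perhaps with a slight bump. Individual cells will be sparse, but both pooled replicates should show this contrast, reflecting H3K4me3 despite the shared accessibility.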